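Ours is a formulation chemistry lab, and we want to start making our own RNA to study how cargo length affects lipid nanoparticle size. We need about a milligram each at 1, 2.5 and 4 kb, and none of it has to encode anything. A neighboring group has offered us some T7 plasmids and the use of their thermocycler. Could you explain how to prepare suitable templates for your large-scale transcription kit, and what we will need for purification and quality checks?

I'd make all three templates by PCR.

1. Pair one forward primer upstream of the T7 promoter with reverse primers 1, 2.5 and 4 kb downstream. Stay within one long insert, avoiding terminators and plasmid backbone, since a pUC-type replication origin can act as an unmarked terminator and give you mixed lengths. If no insert reaches 4 kb, amplify an origin-free stretch of other DNA, with the template's only T7 promoter on the forward primer.
2. Amplify with high-fidelity polymerase, confirm single bands and column-purify.
3. Pilot 20 µL transcriptions with 0.5 µg template for two hours at 37 °C. High-yield kits typically give 100 to 150 µg, so budget 300 µL per length.
4. Treat with DNase, precipitate with 2.5 M lithium chloride, wash with 70% ethanol and dissolve in water.
5. Check concentration, A260/280 (about 2.0) and length by denaturing gel or capillary electrophoresis, since fragments would confound your comparison.

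Use RNase-free supplies throughout and store aliquots at −80 °C.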